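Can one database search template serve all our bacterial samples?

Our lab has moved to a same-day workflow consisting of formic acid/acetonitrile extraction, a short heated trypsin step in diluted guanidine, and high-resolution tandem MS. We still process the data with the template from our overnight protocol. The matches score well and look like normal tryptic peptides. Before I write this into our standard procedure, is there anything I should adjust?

**Accepted answer:** Give the fast workflow its own template, starting at five missed cleavages. Your matches look normal because a template limited to two can only return normal-looking peptides. After brief, hot digestion, much of the sample may carry three or more uncut sites and go unrecognised. Admitting those sequences commonly multiplies the peptide count by two or three. A cautious increase to three still leaves about a third unclaimed.

Write this validation into your procedure:

1. Convert every fragmented precursor to neutral mass with M = z × (m/z − 1.0073), regardless of whether it matched. Compare the fraction above 3,000 Da with your overnight runs. An average charge near 3+ does not prove good digestion.
2. Open the mass range to about 6,000 Da, with corresponding lengths and charges.
3. Step the limit from two to five at a constant 1% FDR, and beyond if gains continue. Keep the lowest value giving nearly the full yield.
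4. Verify the extra uncut sites and the separation from decoys.

The size of the benefit hasn't been established across laboratories or search engines, so trust your own curve. Protein counts may rise less.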